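Dear student,

A tool for removing one process often disturbs another, and if both affect your result, you will mistake their sum for the one you meant to study.

People studying nanoparticles use the polysaccharide fucoidan to occupy certain uptake receptors on macrophages. At high doses in serum-free culture, it also makes the cells take in more bare particles. This unexplained stimulation can make a working receptor seem idle.

People studying mice inject clodronate liposomes to eliminate abdominal macrophages, and unwittingly eliminate most of the liver's too. Replacements later restore the count, so a late look misses the damage. These cases share no mechanism, but in each the final comparison conceals a second effect.

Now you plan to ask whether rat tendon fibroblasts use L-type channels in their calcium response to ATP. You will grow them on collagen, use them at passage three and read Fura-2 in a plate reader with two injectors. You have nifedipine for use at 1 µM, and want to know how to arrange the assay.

You too would be judging a pathway through one intervention. Like fucoidan, nifedipine might increase what it should reduce. Like the liver's loss, the disturbance might be invisible later, since a calcium transient can subside while leaving stores depleted. You would then read a weakened ATP response as evidence for channels.

Nifedipine can raise calcium on its own in some non-excitable cells, including lung fibroblasts at just 1 µM. I only suspect it in tendon cells, so please check. First exchange the buffer for one with about 50 mM KCl replacing equimolar NaCl, recording as you do, on a perfusion microscope if necessary. If cells answer ATP but not potassium, look to other entry channels. If they answer both, read fresh wells for two minutes, inject nifedipine or vehicle, and keep reading for ten minutes. Inject ATP only after a flat trace. Should calcium rise, subtraction won't repair it, so switch to an unrelated blocker and record its arrival too.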